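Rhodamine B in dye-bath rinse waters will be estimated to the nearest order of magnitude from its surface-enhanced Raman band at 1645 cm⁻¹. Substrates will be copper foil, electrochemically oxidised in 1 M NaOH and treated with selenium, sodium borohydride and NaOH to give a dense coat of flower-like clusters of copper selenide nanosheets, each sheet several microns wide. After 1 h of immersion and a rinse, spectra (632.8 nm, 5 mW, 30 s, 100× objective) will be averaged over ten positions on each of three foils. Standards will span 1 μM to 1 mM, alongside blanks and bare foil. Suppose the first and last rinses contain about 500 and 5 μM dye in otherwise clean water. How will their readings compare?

Follow a dye molecule from the water onto the foil. During the hour of immersion it can diffuse roughly a millimetre or two, so it has ample opportunity to enter the open clusters and adsorb. At 5 μM it probably finds plenty of vacant surface, while at 500 μM it faces much more competition. The rinse removes it if it is loosely held, leaving mainly molecules in contact with the selenide, where charge transfer can enhance their scattering. Signal will therefore grow less than proportionally with concentration. To erase the difference, though, the sites would have to be nearly full at 5 μM, requiring a dissociation constant of about 1 μM or less across most of the surface. That seems unlikely for a dye without a strong anchoring group on such a varied surface, and your identically treated standards will reveal any flattening.

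Once under the objective, the molecule might sit on a bright edge or a dull face. The spot is about a micron wide, smaller than one sheet, so individual spectra could differ severalfold. However, the coat is dense, and you average thirty positions across three foils. As a rough estimate, 50% scatter between spots and 20% between foils leaves about 15% uncertainty in the mean, far too little to hide a severalfold difference.

The molecule then spends 30 seconds in the beam. It absorbs little at 632.8 nm, well beyond its maximum near 555 nm, so direct bleaching and fluorescence are limited. The selenide does absorb and warm, but the copper backing helps remove heat, and any fractional loss should be similar in samples and standards.

I expect the first rinse to give a clearly stronger 1645 cm⁻¹ band, though by much less than a hundredfold in raw intensity. Read against your standard curve, the two should come out about two orders of magnitude apart, with the first less precisely placed if the curve flattens near the top.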